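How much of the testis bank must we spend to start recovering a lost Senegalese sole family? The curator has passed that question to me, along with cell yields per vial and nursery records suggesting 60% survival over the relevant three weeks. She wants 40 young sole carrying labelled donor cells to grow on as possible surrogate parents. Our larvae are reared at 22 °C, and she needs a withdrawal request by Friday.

The vial count follows from the number of injections, and that depends heavily on the recipients' stage. I can budget on about a quarter becoming carriers only if I inject when metamorphosis is getting under way. Choosing the smallest workable larvae for their immature immunity could more than double the tissue needed. So could slipping to the end of metamorphosis. I will write the timing into the request as a condition of thawing.

1. I will target day 10 after hatching and have the larvae checked daily beforehand. We proceed when they are about 5.2 mm and starting to change. The first signs of eye migration are fine, but we will not use fully settled fish.
2. Injections needed are carriers wanted / (survival × 0.27). Here that is 40 / (0.60 × 0.27), or 247, which I will raise to 300.
3. At about 13 nL each, we deliver 3.9 µL. I will add the volume lost in needle loading, multiply by our working cell concentration, divide by usable cells per vial and round up.
4. I will request tissue stored as fragments in L-15 containing 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose, to be dissociated and marked with PKH26 on the day.
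5. We will sedate larvae in seawater with 75 mg/L MS-222 for one minute and inject intraperitoneally through a ground tip of 40–60 µm.
6. Replicate batches will grow at about 20 °C. At week three we will score the fraction of examined fish with gonadal label and tally survival separately, using same-age uninjected siblings as the baseline for deaths and background glow.

The curator should know that this planning rate has limited support and that the true optimum could fall a little off day 10. I can check both with expendable tissue first. I also cannot promise that carriers will produce the family's gametes.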